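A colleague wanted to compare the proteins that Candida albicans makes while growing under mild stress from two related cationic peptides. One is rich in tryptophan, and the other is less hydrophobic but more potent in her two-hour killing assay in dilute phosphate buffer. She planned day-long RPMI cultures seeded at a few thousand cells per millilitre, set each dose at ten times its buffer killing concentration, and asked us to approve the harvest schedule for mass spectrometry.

The doses need revising first, because related peptides need not share a correction. A salt-tolerant, tryptophan-rich analogue can stop dilute cultures at its buffer killing concentration, so ten times that could leave nothing to harvest. A salt-sensitive relative may need some thirty times its own. She should measure each peptide's 90% inhibitory concentration under her culture conditions and start at one quarter to one half of it, even if that falls below the buffer value. These fractions are provisional, so she should confirm reduced but substantial growth before harvesting.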